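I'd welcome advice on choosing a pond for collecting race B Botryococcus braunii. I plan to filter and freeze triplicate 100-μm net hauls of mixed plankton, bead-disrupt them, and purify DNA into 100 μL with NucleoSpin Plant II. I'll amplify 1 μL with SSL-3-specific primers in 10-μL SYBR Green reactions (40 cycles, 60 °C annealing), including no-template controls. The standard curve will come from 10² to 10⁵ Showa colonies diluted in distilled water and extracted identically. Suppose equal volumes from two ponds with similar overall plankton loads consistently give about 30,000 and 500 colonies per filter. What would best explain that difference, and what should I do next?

Let's follow the colonies from pond to number, remembering that we need to explain a 60-fold gap, or about six PCR cycles. The net keeps large colonies and loses many below 100 μm. Wild colonies may also contain more or fewer cells than Showa's, so our unit is really Showa colony equivalents in the net fraction. Size differences could shift the ratio, but to erase it, nearly all of one pond's population would have to slip through. That is unlikely, and those colonies would escape our collecting net anyway.

Next we freeze, bead-beat and bind the DNA to a column. Some stays in unbroken cells or the oily matrix, and some is lost in purification. The standards share those losses but lack the other plankton, whose DNA could compete for the column or arrive with inhibitors. Could that fool us? One pond would need to lose about 98% of its signal relative to the other, consistently, despite similar plankton loads and identical cleanup. A severalfold bias in absolute counts is believable, but such a large differential is unlikely.

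We then amplify 1% of the eluate, or about 300 versus five colony equivalents. Each colony contains many cells, so even the lower sample supplies ample template, and both lie within the standards. Could foreign DNA give a false SYBR product? Specific primers at 60 °C make that unlikely to dominate, and a melt curve matching Showa's is an easy check. Any background in the low pond would mean we had understated the gap.

Our best explanation is that the first pond really holds far more net-catchable race B Botryococcus, on the order of 60 times as much. We should collect there soon, before the population shifts, pick colonies under the microscope for culture, and confirm race B in the isolates by SSL-3 sequencing or botryococcene analysis.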